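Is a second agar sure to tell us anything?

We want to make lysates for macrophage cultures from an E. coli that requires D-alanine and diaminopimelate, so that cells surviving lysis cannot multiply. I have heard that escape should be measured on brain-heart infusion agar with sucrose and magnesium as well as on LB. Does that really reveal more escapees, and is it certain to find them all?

Yes, in some strains of this kind it reveals roughly tenfold more D-alanine-independent colonies, and a safeguard that clearly helps on LB can show no clear benefit there. No, it cannot promise every escapee.

Plate washed cells on both agars, withholding each precursor singly and both together. Divide by each agar's fully supplemented count, allowing for dilution, and keep as escapees only colonies that regrow under the same selection. Record both frequencies, qualify the strain on the higher, and test its persistence in your macrophage medium before adopting it.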